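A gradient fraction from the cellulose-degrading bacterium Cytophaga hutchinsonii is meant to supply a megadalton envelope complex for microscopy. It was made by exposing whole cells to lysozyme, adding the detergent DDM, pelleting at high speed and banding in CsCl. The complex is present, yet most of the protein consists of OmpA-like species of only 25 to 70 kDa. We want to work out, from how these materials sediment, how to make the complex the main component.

Begin with the fact that a centrifuge acts on whole particles. A lone 50 kDa protein sediments far more slowly than a megadalton complex. For it to be enriched in the pellet, it must belong to something larger. These proteins share an affinity for peptidoglycan, so the likely carrier is wall that was poorly accessible in intact cells.

Let T be the amount of target, C the amount of these proteins, and f the fraction attached to fragments that travel with the target. Ignoring other contaminants and losses,

purity ≈ T / (T + fC).

More culture multiplies T and C equally. More gradients barely alter f, because the fragments band with the target. We must therefore lower f by cutting the carrier once it is exposed, and then separate by size again. This dictates the sequence.

1. To expose the wall, extract washed cells for 45 minutes on ice with 1% DDM in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose and 5 mM MgCl₂, plus nuclease and protease inhibitors.
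2. To concentrate it, first clarify (10,000 × g, 25 minutes, 4 °C), then pellet the extract (140,000 × g, 40 minutes, 12 °C).
3. **To cut it, resuspend with 0.5 mg/mL lysozyme and 5 mM EDTA** in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM and inhibitors, allowing 15 minutes at 37 °C.
4. **To shed the released proteins, pellet once more** at the same high speed.
5. To finish, band in 30% (w/v) CsCl, 10 mM Tris, 500 mM NaCl, 1% DDM and 5 mM EDTA (215,000 × g, 17 hours, small swinging-bucket rotor). Desalt fractions by dilution in buffer containing 500 mM NaCl and 0.5% DDM, sedimentation and resuspension.

The argument predicts that target subunits will become the principal bands. However, the carrier is inferred, and the effect of timing has not been isolated experimentally. Test the prediction on a divided culture, varying only when lysozyme is added and identifying bands by mass spectrometry.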